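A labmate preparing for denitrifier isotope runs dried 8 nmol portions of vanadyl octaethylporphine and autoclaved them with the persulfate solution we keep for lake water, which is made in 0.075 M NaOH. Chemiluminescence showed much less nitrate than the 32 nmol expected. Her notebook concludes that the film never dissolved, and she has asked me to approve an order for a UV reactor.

Shortfalls like this probably arise when the digest runs out of base. Persulfate produces acid as it breaks down, with 0.05 M consuming roughly 0.1 M hydroxide. Her result therefore does not establish a solubility problem. Before ordering anything, she should repeat the digestion with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH, autoclaved for 55 minutes at 120°C. Although the mechanism remains unconfirmed, this formulation oxidizes the dried standard almost completely without irradiation. She should look for close to 32 nmol after subtracting the blank.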